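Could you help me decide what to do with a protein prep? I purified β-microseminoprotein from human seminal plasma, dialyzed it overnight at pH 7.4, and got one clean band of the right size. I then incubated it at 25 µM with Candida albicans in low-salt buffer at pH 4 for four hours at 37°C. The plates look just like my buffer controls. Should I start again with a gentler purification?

Retest this prep premixed with 25 µM EDTA before purifying more. Calcium binds the protein and blocks killing, and neither neutral dialysis nor acidic, calcium-free buffer reliably removes it. Good protein can therefore look dead until a chelator is added.

Run replicate tubes of buffer, EDTA, protein, and protein plus EDTA, with known active material plus EDTA as a positive control. Since EDTA can itself inhibit fungi, calculate recoverable killing as 100 × (1 − colonies with protein plus EDTA / colonies with EDTA alone). If killing appears, keep the prep and label it as needing EDTA.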